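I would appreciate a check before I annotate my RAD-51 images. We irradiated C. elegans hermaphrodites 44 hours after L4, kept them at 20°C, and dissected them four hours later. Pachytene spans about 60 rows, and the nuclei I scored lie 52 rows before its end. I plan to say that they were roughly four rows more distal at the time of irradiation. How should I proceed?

Applying a late-pachytene rate here would give only about two rows and put the starting point too close to your scoring window. The hourly rule overstates travel in the final 20 or so pachytene rows, where transit takes about half again as long as it predicts. Your nuclei are more than 30 rows short of that stretch, in early prophase, where the rule is adequate. Count back four rows as planned, mark the origin near row 56 from the end, and describe that position as approximate.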